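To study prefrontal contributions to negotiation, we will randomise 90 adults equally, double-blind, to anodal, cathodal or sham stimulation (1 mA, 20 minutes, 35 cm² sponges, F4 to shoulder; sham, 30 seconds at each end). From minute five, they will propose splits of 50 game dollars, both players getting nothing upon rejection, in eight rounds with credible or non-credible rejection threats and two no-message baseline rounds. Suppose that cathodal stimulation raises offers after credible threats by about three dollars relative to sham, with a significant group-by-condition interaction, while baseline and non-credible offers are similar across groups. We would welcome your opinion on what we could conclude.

Picture a neuron beneath F4. When the current starts, it experiences a slight, sustained shift in membrane potential that biases its response to inputs. By minute five it has been polarised for long enough for excitability changes to be plausible, and ten rounds should fit comfortably into the remaining fifteen minutes. It is therefore still being stimulated when the decisions are made. Its counterpart in the sham group received only a brief pulse several minutes earlier, which is unlikely to leave a comparable effect.

That neuron also participates in decisions unrelated to threats, so I would consider whether stimulation simply makes people more cautious. A higher offer buys protection against getting nothing. However, proposers also risk rejection in baseline and non-credible rounds, so a general shift large enough to add three dollars should show there too. To explain your interaction, caution would have to operate almost exclusively after credible threats. Two baseline rounds give a somewhat noisy estimate, but the non-credible rounds provide a second comparison. General risk aversion is thus an unlikely main explanation, although increased weighting of the particular risk signalled by a credible threat remains a possible mechanism.

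Neurons well beyond F4 also experience the field, because the sponge is large and current travels to the shoulder. Depending on their orientation, some will be depolarised and others hyperpolarised. This spread is substantial enough to limit anatomical claims, but it leaves the randomised behavioural comparison intact.

You could conclude that cathodal stimulation with this right prefrontal montage selectively increases concessions to credible threats, by about 6% of the stake. That supports a prefrontal contribution to how threat credibility shapes offers. It would not establish that right dorsolateral cortex alone was inhibited, and a claim of polarity specificity would require the cathodal group to differ from the anodal group as well.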